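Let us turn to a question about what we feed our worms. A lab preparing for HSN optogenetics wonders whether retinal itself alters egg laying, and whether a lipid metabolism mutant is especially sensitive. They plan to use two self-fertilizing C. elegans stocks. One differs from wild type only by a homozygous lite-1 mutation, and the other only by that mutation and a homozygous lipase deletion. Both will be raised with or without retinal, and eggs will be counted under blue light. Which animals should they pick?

They should pick hermaphrodites straight from those two stocks.

You may have been about to propose a cross, so recall when that is called for. In worms homozygous for the integrated channelrhodopsin transgene wzIs30, the HSNs sometimes develop abnormally, whereas heterozygotes have normal-looking HSNs. This is bench experience and has not been backed by counts. If a mutant were more susceptible than its control, faulty development could be read as faulty signaling, and so we assay that integrant in heterozygous cross progeny.

Now read the genotypes again. One stock has a lite-1 mutation, the other adds a deletion, and neither carries a transgene. Whether the HSN defect comes from excess expression or from a recessive mutation around the insertion site, it needs the integrant to be there. These worms have no introduced protein to overexpress and no insertion. The blue lamp and the retinal make the experiment look familiar, but the source of the trouble is absent.

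So here is the procedure. Grow both stocks at 20°C and let them self. Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, and spread 200 μl on each 60 mm NGM plate. Make the comparison plates with the same amount of ethanol and no retinal. Let the lawns grow for 24 hours at 25–37°C.

Next, move late L4 hermaphrodites of each stock onto each kind of plate, giving four groups. After 24 hours at 20°C, expose each animal to 470 nm light at 3.2 mW/cm² for 60 seconds and count its eggs.

Within each stock, the difference between the two diets estimates the effect of retinal. Comparing those two differences tells you whether the deletion changes that effect. Run the four groups from the homozygous stocks as planned.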